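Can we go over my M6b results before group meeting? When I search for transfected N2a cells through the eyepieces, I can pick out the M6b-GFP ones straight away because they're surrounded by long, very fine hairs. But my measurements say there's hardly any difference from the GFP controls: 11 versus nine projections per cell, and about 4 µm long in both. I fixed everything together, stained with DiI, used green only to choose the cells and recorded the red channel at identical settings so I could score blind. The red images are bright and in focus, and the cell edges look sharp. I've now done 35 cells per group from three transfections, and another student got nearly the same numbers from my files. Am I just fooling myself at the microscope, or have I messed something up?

My best bet is that the hairs are real and the DiI is missing them. M6b's relative M6a induces very thin membrane tubules that DiI can fill poorly, even when the cell edge is bright. If M6b does too, identical staining would undercount mainly that group. Your colleague's agreement only validates the scoring.

Before group meeting, image a few hairy cells in both channels, taking stacks down to the glass and letting the cell body saturate. Trace each channel independently and compare counts and lengths. If the hairs appear in red only with longer exposure or at the glass, change your acquisition. If they remain green only, the stain is the problem, and more DiI may not help. If they were in your original red images, revisit the scoring threshold.

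Your eyes could still exaggerate the difference, because soluble GFP shows thin projections poorly and the controls may have unseen hairs too. For the repeat, trace green against a similarly bright, GFP-tagged surface protein that doesn't induce tubules. GFP-CAAX may do, once validated. Alternatively, cotransfect both groups with mCherry-CAAX, confirm that it fills the green hairs, and score red blind. NBD-C6-sphingomyelin can fill tubules better than DiI, but needs red-tagged constructs. Fix gently in warm 4% PFA for 15 minutes without detergent. Fixation can remove or shorten strands, so compare both groups live and fixed, and measure live if counts or lengths fall.

At the meeting, show the paired images and describe 11 versus nine as DiI-visible projections, with the M6b effect still unresolved.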